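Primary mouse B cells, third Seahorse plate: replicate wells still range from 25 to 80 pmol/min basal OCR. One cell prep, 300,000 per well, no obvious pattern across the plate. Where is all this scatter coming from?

Uneven attachment is the likeliest cause. B cells dislodge easily, and only those on the well bottom get measured. Photograph wells before and after a run, and see whether the low readers have bare patches.

Use fresh Cell-Tak (22.4 µg/mL), seed in 50 µL of serum-free, BSA-free medium, and spin at 200 g for one minute without the brake. Rest for 25 minutes at 37°C without CO2, then top up slowly down the wall. Remix the reservoir between columns, since settling also causes scatter.

If coverage is even, suspect weak signal, as resting B cells sit near the detection floor. Try 400,000 to 500,000 per well with six replicates. Check individual blanks too. If they wander by more than about 10 pmol/min, hydrate a fresh cartridge overnight and clear any bubbles.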